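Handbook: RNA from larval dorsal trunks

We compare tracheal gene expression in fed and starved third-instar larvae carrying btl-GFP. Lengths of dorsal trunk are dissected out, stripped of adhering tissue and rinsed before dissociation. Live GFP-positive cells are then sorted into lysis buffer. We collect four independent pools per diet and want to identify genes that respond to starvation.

Sorting on btl causes trouble when the input is whole embryos, where the enhancer also marks midline, amnioserosa, lateral ectoderm and endoderm. Here the input is cleaned larval trunk. Anatomy has already selected the tissue, and those embryonic cells never enter the tube, so follow the standard procedure.

1. Process both diets side by side, keeping handling times equal, because dissection and dissociation can alter transcription.
2. Set the GFP threshold using trunks from nonfluorescent larvae, so that autofluorescent material is excluded.
3. Gate on single cells that exclude a viability dye, because dying cells yield degraded RNA. GFP alone is a sufficient positive label.
4. Collect similar cell numbers from each pool and check RNA integrity, since unequal input can distort comparisons.
5. Prepare the libraries together, so that diet is not confounded with batch.
6. Test differential expression with pools as replicates and control the false discovery rate, because thousands of genes are being compared.

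Report the results as the starvation response of dorsal trunk cells.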